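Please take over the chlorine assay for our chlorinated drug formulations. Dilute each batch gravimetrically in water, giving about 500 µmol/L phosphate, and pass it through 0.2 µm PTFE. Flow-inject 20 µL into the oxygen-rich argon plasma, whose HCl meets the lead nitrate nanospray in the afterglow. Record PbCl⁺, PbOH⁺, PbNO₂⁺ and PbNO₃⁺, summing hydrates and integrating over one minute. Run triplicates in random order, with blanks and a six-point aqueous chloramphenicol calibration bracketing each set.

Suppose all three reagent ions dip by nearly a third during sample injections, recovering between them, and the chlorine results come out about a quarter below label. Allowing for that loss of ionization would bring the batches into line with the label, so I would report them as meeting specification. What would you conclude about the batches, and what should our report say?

A low PbCl⁺ signal could mean that less chlorine entered the plasma or that it was detected less efficiently. The reagent ions dip only during injections and then recover, which points to a sample effect rather than a failing spray. Random order and bracketing calibrations make drift unlikely, and summing hydrates guards against changes in water clustering. Filter losses are possible for hydrophobic drugs, but would not explain the dips.

Phosphate is a credible cause. An oxygen-rich plasma can convert it into phosphorus oxyacids that react with the lead ions and compete with HCl. Aqueous chloramphenicol standards and blanks lack this matrix, so they could look perfect while every sample reads low. The uncorrected results therefore do not establish that the batches are deficient.

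The proposed correction, however, assumes that PbCl⁺ falls in proportion to the monitored reagent ions. That need not hold. The three ions may react with HCl at different rates, and their measured signals show what survives the afterglow, rather than what was available throughout the reaction. Phosphorus products might also consume PbCl⁺, while any sodium or potassium accompanying the phosphate could divert chlorine into salts. Conversely, reagent ions could be depleted with little change in chlorine response, leaving a real shortfall concealed by the correction.

Agreement with the label cannot validate the adjustment, because label content is the very thing being tested. The agreement is also loose: dividing 75% recovery by a remaining signal of about 70% gives roughly 107%, which could fall outside a tight specification.

Suppression probably explains at least part of the deficit, but the risk of passing an understrength batch remains real. The report should give the uncorrected values, describe the reagent ion dips, and state that conformity is not yet established. The one added step should be standard additions of chloramphenicol to each diluted batch, keeping the matrix concentration constant and the response linear. Those results should determine whether each batch meets specification.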